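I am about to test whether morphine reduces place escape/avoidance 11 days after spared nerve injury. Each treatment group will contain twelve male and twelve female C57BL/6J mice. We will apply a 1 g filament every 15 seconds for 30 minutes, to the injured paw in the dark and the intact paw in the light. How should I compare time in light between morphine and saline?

Start with the saline animals, one sex at a time. Males on this protocol spend progressively longer in the light. Females can show no measurable gain, so combining them could understate morphine's effect.

Graph percent time in light in six five-minute bins and score each mouse as bin six minus bin one. Calling either trajectory pain avoidance, as opposed to exploration or habituation, requires injured mice left unstimulated. If a sex's mean saline score has a confidence interval entirely above zero, estimate the morphine-minus-saline difference with its interval. If not, show that sex's data and call morphine's effect inconclusive.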